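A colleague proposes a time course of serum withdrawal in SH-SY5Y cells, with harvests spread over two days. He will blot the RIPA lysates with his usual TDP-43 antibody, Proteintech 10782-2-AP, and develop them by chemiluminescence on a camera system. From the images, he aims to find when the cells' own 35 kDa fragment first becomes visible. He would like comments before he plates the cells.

I would add Abcam ab57105 as the first candidate. On fluorescent blots of such lysates, it reveals a faint 35 kDa band that his antibody shows unreliably, though both display full-length TDP-43. Blank early lanes could therefore mislead him about timing.

Support for this is limited, differs among laboratories, and may not extend to chemiluminescence. He should try both antibodies on matched fed, starved and TDP-43 knockdown lysates, including overexposed views. He should then proceed with one whose fragment band is measurable and falls with knockdown, calling any blank lane undetected rather than fragment-free.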